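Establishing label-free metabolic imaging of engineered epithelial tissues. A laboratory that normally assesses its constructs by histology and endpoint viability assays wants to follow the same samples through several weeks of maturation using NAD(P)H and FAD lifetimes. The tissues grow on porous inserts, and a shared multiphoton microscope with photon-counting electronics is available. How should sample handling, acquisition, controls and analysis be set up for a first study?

Run a short pilot to establish safe exposure, then image about six inserts weekly in each of three independent batches.

1. Place each insert in a sterile glass-bottom dish with phenol red-free medium at 37 °C and 5% CO2. Feed at a fixed interval beforehand, preserve any air-liquid interface and limit sessions to 30 minutes.

2. Check working distance and image a blank insert first, because membranes scatter and can fluoresce. If imaging through them fails, use a dipping objective from above with brief submersion.

3. Excite NAD(P)H at 750 nm (emission 440 to 480 nm) and FAD at 900 nm (510 to 550 nm). Avoid 780 to 810 nm, where keratin can dominate. Start around 10 to 15 mW and 60 seconds per image, taking three to five fields at basal and suprabasal depths.

4. Record power, instrument response and a lifetime standard every session. Include unimaged inserts to reveal damage and parallel inserts for histology and keratin immunoblots. On spares, confirm that 1 µM each of rotenone and antimycin A shortens the NAD(P)H lifetime.

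5. Fit two components with several thousand photons per binned decay, or use phasors for dim signals. Analyse layers separately and model inserts as repeated measures within batches.

Keratin fluorescence (about 1.5 ns) increases with maturation and can mimic a metabolic shift, so exclude cornified layers and repeat the inhibitor control on mature tissue. Even in basal cells it can pass for bound NAD(P)H despite a good fit, so compare amplitude-weighted mean lifetimes and treat bound fractions as apparent. In the pilot, sweep 725 to 810 nm alongside keratin-free cells and choose a wavelength below any epithelium-specific rise towards 1.5 ns.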